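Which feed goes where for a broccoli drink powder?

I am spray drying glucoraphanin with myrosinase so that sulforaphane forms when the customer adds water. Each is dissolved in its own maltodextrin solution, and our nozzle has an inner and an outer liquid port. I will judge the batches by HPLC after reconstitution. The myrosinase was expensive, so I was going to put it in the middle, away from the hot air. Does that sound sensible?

Best answer: Reverse that, with glucoraphanin inside and myrosinase outside. With gentle drying in maltodextrin, reaction within the droplet is likely to cost more than heat damage. The center dries last, and a small substrate probably diffuses there and gets consumed by any enzyme waiting in it. For garlic's alliinase and alliin, putting the enzyme inside sacrifices upwards of a fifth of the yield. That is not established for broccoli, so make a batch each way at equal flows and compare the sulforaphane released after dissolving.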